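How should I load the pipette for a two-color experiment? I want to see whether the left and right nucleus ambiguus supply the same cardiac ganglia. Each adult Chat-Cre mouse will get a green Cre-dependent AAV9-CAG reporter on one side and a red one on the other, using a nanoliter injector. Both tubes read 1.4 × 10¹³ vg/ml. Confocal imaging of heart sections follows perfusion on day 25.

Most people would first try a couple of hundred nanoliters of each stock, to make both colors bright. That puts nearly 3 × 10⁹ vg into each ventrolateral medulla, where AAV can reportedly turn toxic without warning two to three weeks later. Your mice could look fine after surgery and still fail before day 25.

Instead, bring 1 µl of each vector separately up to 10 µl with cold sterile PBS. At the resulting 1.4 × 10¹² vg/ml, set the injector to 50 nl and use three sites per side, roughly 300 µm apart from front to back. Allow five minutes before lifting the pipette. Each side receives 2.1 × 10⁸ vg.

Get your brightness from antibodies against each reporter, identify ganglia with PGP9.5, and suppress background with 0.1% Sudan Black.

This advice rests on practical experience, and tolerance may vary between preparations. Your design also doubles the total dose, so try both lots together in a few mice through day 25. Set humane endpoints, monitor weight, breathing and behavior each day, and scale down if late illness appears.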